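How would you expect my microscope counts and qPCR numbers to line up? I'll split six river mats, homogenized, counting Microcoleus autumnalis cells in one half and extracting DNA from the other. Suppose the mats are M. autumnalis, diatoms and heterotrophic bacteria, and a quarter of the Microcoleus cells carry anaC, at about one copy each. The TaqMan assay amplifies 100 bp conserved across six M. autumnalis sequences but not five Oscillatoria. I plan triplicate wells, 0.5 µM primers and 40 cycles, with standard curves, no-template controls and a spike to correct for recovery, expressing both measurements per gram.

The microscope counts all Microcoleus cells, while an anaC assay counts only the gene copies in carriers. With a quarter of cells carrying about one copy each, the starting expectation is 0.25 copies per counted cell.

If the final ratio were wrong despite good standards, blanks and spike recovery, one unseen cause could be amplification of anaC from another cyanobacterium. Discrimination against five Oscillatoria sequences does not establish specificity against every producer. However, doubling the result would require as many amplifiable foreign copies as Microcoleus supplies. These mats consist of M. autumnalis, diatoms and heterotrophic bacteria, so there is no plausible source on that scale, and chance matches to both primers and the probe are very unlikely. That concern would apply to mats with a different composition.

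Another unseen step is the release of DNA from the filaments. A spike of free DNA corrects for purification losses and inhibition, but cannot reveal cells that never broke open. Half the cells would have to remain intact to halve the ratio. With homogenized material and a proper mechanical lysis, a modest shortfall is more likely, and a look at the extraction residue would reveal large numbers of intact filaments.

The corrected qPCR numbers should therefore be about one quarter of the microscope counts, with both expressed on the same wet or dry mass basis. For example, 10^8 cells per gram should give about 2.5 × 10^7 anaC copies per gram. If the carrier fraction holds across all six mats, the points should follow a line of slope 0.25, or lie about 0.6 log units below equality on logarithmic axes, with some scatter from counting and extraction. The fourfold gap is the expected consequence of most cells lacking anaC.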